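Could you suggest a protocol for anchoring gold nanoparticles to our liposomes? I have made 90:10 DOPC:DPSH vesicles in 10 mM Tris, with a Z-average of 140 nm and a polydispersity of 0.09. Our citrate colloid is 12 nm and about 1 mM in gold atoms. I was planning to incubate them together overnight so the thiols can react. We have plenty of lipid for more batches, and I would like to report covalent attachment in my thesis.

Change the vesicles' charge before you incubate anything. DPSH contains a negative phosphate, so your liposomes will repel citrate gold in this buffer, and thiols cannot react without contact.

1. Read the zeta potential in your Tris. Expect something near −35 mV.
2. If it is negative, extrude a new batch containing cationic DOTAP, with DOPC:DOTAP:DPSH at 65:25:10 by mass. Proceed once it reads clearly positive. This step matters most.
3. Pipette 100 µL at 3 mg/mL into 220 µL of stirring gold, and allow two hours of stirring at room temperature.
4. Treat that ratio as a first guess, and increase the gold only as far as you can without clumping.
5. Compare the product with each ingredient alone. You want a Z-average about 15–45 nm above that of bare vesicles, no free gold or aggregate peak, and polydispersity around 0.2 or less. The plasmon should also shift about 10 nm to the red once you subtract the liposome spectrum.

For your thesis, run a thiol-free batch alongside. DOTAP can hold gold electrostatically, so these signs alone do not prove Au–S bonding.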